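A fluorescent lineage label is meant to reveal every descendant of a cell. In fly larvae prevented from pupating, however, dormant neural tumour cells can lose it, possibly as transcription slows, so a resting tumour seems to shrink.

A Nissl stain should reveal every neuron. After heavy gene delivery, some sensory neurons stop taking it up, possibly because protein production is disturbed, and are overlooked. Both markers depend on cell state.

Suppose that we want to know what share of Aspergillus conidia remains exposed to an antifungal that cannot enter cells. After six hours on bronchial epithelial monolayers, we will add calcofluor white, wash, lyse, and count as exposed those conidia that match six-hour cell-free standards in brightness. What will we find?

Membership of the count again requires a signal that suppressed cells may fail to give.

| Case | Marker | Overlooked objects |
|---|---|---|
| Fly | Lineage label | Dormant cells |
| Neurons | Nissl stain | Overloaded cells |
| Coculture | Calcofluor | Suppressed external conidia |

Expect only a small minority to look exposed, even if most are. We would wrongly conclude that the epithelium shelters them.

External conidia stain weakly in coculture, probably because germination stops, so time-matched standards exaggerate internalization. A second marker helps in the other cases, but this question concerns location. Prelabel the conidia, fix the cocultures, and outline membranes with fluorescent wheat germ agglutinin (5 µg/mL, 30 minutes). In confocal z-stacks, classify cell-associated conidia as sheltered only when wholly inside.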